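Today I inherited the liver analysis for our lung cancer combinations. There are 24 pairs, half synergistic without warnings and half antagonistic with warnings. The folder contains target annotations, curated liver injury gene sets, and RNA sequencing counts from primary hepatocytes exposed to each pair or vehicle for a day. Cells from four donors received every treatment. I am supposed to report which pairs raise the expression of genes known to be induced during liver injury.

These counts arise when treated cells change their transcription and we sequence the RNA they contain. Each gene's value therefore reflects an observed response to a particular exposure, with vehicle-treated cells from the same donor providing a baseline.

I would worry if I were inferring harm from the network distance between drug targets and toxicity genes. In that setting, synergistic pairs without warnings tend to lie closer to both toxicity and disease genes, and propagation followed by enrichment helps distinguish the signals. Here the hepatocyte response was measured, and no network distance enters the ranking. Ordinary differential expression and gene set enrichment will answer the question.

1. I'll check library sizes, sample identities and clustering, and make sure treatment is not confounded with processing batch.
2. I'll remove genes with very low counts, normalize the libraries, and fit a negative binomial model with donor and treatment as terms. Donors are my biological replicates.
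3. For each pair, I'll extract the contrast against vehicle and rank all retained genes by the signed test statistic.
4. I'll fix the injury sets before looking at results, keeping induced genes separate from repressed genes so that opposite responses do not cancel.
5. I'll run preranked enrichment on the full ranking, record normalized scores, and control the false discovery rate across pairs and sets.
6. I'll inspect the genes driving each positive result and confirm that the response is reasonably consistent across donors.

A significant positive score for an induced set can be read in the usual direction: that pair raises an injury-associated expression program. If a synergistic pair without a warning comes out on top, I will report it just as I would any other. The conclusion applies to the tested concentration and exposure time, and showing actual cell damage would take a viability or enzyme release assay.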